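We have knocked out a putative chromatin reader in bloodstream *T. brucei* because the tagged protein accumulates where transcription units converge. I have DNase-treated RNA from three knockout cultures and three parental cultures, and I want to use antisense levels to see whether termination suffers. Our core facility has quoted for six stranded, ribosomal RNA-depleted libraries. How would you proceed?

Split every RNA sample and order twelve stranded libraries, six oligo(dT)-selected and six random-primed after rRNA depletion. Each type misses a defect your knockout might have. Depletion reveals the broad antisense increase typical of H4v loss, which selection barely registers. However, it also retains around 10–100 times more baseline antisense, probably burying the local peaks that selection exposes after base J loss. Extra depth will not make those peaks taller.

Tally each strand in 5 kb windows at 1 kb intervals, assigning antisense from the direction of each unit. Scale to reads per million mapped reads, because scaling to antisense totals erases a uniform gain. Then divide knockout by parent within each library type.

Plot the ratios along the chromosomes, assessing peaks at termination sites separately from elevation across units. Confirm that sense coverage holds steady. The expected sizes are approximate, so check sensitivity with J-null and H4v-null RNA if you can get them. State which fraction shows each change, and measure nascent RNA before attributing it to readthrough alone.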